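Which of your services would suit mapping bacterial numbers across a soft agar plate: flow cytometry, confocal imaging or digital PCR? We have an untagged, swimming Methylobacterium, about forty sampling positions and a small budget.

Flow cytometry is the best fit. A DNA stain makes untagged cells countable, and forty samples should fit into one session. Confocal imaging is better for seeing how cells are distributed with depth, while digital PCR costs more per sample and counts genome copies, so it mainly earns its place in mixed cultures.

Take equal, full-depth plugs with a cut pipette tip, weigh them, and disperse about 100 mg in 0.9 mL of filtered buffer. Fix with 2% formaldehyde if they need storing. Dilute to roughly 100,000 to a million cells per mL, pass through a 35 to 40 µm strainer, and stain with SYBR Green I at 1:10,000 for 15 minutes in the dark. Trigger on green fluorescence and add counting beads unless the instrument measures volume.

Try a pilot with the centre, the rim, clear agar at several distances beyond it, agar from a separate uninoculated plate and agar spiked with a known number of cells. This reveals background and losses. Clear agar near swimming Bradyrhizobium can hold many cells, and your strain may be similar, so sample from the outside inward and let the pilot set your dilutions and outermost positions. Check under a microscope too, because Methylobacterium can clump, and each clump counts as one event.

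If viable counts would answer your question, plating is cheaper still, and is the fallback if agar debris interferes. Serially dilute the same suspensions before fixation, spot 10 µL in triplicate on R2A or your usual medium, and count after three to five days at 28 to 30 °C.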